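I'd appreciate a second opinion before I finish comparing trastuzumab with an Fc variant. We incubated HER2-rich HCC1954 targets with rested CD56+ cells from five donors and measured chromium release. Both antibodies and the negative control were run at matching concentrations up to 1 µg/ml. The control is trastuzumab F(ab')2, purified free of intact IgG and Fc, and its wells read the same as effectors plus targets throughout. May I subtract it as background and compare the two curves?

Yes, you may. Subtracting a control causes trouble when it retains an Fc that sensitive effectors can still respond to. Deglycosylated whole IgG is the usual example, since it can look inactive in receptor-binding and NK92 assays yet drive substantial killing by primary cells at high doses. Your fragment has no Fc, and it sits at baseline with the very donors you are analyzing, so subtracting it removes only background.

Convert the counts to specific lysis with 100 × (sample − spontaneous release)/(maximum − spontaneous release). For each donor, subtract the F(ab')2 value from both antibodies at the matching concentration. Fit four-parameter logistic curves and confirm that trastuzumab has a lower and an upper plateau.

Next, take the variant's log EC50 minus the parent's, along with the ratio of their maximum lysis values, donor by donor. Summarize those five paired comparisons with confidence intervals. Should the variant fail to level off, quote its lysis at 1 µg/ml and the concentration shift at equal lysis. Your existing controls are sufficient for this analysis.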